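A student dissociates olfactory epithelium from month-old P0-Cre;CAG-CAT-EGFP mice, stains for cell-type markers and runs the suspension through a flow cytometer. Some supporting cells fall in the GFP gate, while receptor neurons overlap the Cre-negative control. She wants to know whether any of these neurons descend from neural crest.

**Would the usual first move, trying Wnt1-Cre, settle it?**

No. With either driver, CAG-CAT-EGFP can mark neighbouring cells yet miss neurons.

**What else should she vary?**

She should add ROSA26-lacZ, which marks some receptor neurons under P0-Cre. Laboratories report mixed findings, so she should compare both reporters herself by antibody staining.

**When does an empty gate count?**

It counts once the reporter demonstrably recombines at her driver's stage and, after germline recombination, labels nearly all receptor neurons in month-old mice.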